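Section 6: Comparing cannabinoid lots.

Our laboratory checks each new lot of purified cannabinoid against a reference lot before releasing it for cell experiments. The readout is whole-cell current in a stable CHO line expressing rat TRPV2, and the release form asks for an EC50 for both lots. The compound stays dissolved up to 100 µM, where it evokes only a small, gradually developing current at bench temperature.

Heat-prime every cell once, and test both lots at a steady 42 °C. Timed readings at bench temperature miss steady state, even after priming, and can misrepresent potency.

1. Use calcium-free solutions and a fresh coverslip for each recording, because heating alters the surrounding cells.
2. At −70 mV, without compound, heat to about 60 °C at 5 °C/s. This enlarges later responses. Do not assume that 2-APB does the same.
3. Lower the temperature to 42 °C and maintain it throughout. This is what lets responses finish within a recording.
4. Record a baseline, then take 10, 30, 60 and 100 µM each to a plateau, since unfinished responses bias the fit.
5. Fit baseline-subtracted currents at one voltage to I = Imax/[1 + (EC50/c)^h], for concentration c and Hill coefficient h. Enter the EC50 as apparent, or as unresolved if the curve has no top.
6. Run equally heated vehicle and parental-cell controls, because leak can mimic activity.

These conditions are only lightly validated, so confirm plateaus with the reference lot first.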